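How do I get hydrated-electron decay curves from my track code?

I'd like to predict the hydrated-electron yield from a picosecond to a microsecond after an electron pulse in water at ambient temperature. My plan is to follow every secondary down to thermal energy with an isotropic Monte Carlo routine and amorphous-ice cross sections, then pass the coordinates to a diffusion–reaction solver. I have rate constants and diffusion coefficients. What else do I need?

Best answer: Settle the starting coordinates first, because they govern how many electrons react within the spur. Ice elastic data leave slow electrons more widely dispersed than radiolysis kinetics indicate, so your solver would tend to underestimate early recombination.

Switch to elastic mean free paths for liquid water, converted by σ = 1/(nλ) with n = 33.4 nm⁻³, and sample the angular distributions that come with them. Leave the inelastic part alone. Simply turning up the ice values needs about a factor of twenty and still serves low and high energies badly.

Experience is mixed from lab to lab, so try both elastic sets in otherwise identical runs. Check photoinjection distances under 2.5 eV and, roughly, continuous-slowing-down ranges over several hundred eV. At 8.0–14.1 eV, look for a root-mean-square electron–partner separation near 6.9–8.3 nm, though even liquid data agree only partly. That radius comes from kinetic modelling, so tuning to it and then reproducing decay curves wouldn't validate your transport.

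If your present tables meet all three checks, keep them and show both curves. If they run long and liquid fits better, feed the solver the liquid coordinates.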